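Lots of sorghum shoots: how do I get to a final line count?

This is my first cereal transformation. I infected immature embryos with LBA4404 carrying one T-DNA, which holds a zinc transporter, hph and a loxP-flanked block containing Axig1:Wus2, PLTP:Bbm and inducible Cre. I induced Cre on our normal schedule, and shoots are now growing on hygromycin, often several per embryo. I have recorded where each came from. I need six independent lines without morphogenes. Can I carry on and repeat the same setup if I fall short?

**Best answer**

Shoots like these arise when a cell takes up your T-DNA, expresses Wus2 and Bbm, and forms a somatic embryo. Cre then removes the morphogene block, leaving the transporter and marker behind. One infected embryo can produce several separate events as well as multiple copies of one.

Axig1:Wus2 can let people down when they supply the morphogenes in one culture and the trait in another. Their desired cells have to obtain WUS from neighbours, so they need a stronger promoter such as PLTP. You have everything on one T-DNA, meaning that the regenerating cell makes its own WUS. Your cassette suits that job, so yes, carry on.

1. Root the shoots using your normal protocol, keeping the source embryo on every label.

2. Extract leaf DNA and run PCR for the transporter and hph. Include plasmid, wild-type and water controls, plus an endogenous gene to show that each extract amplifies. Discard escapes.

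3. Test for Wus2, Bbm and Cre with construct-specific primers, and amplify across the remaining loxP site. Keep plants that have the excision product and lack the block. A plant with both may be chimeric or carry an unexcised second copy.

4. Treat positive plants from different embryos as independent. For those sharing an embryo, either keep one or compare T-DNA junctions by adaptor-ligation PCR. Run wild-type DNA too, so that background bands are not mistaken for insertions. Count matching patterns once.

5. Divide your independent, fully excised events by the number of embryos infected. If you need more, divide the missing number of lines by that rate and allow about twice as many embryos, since batches vary and some lines express poorly.

6. Check transporter expression, grow the chosen plants to seed, and confirm inheritance and the absence of morphogenes in the progeny.

Use the same vector for any repeat infection.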